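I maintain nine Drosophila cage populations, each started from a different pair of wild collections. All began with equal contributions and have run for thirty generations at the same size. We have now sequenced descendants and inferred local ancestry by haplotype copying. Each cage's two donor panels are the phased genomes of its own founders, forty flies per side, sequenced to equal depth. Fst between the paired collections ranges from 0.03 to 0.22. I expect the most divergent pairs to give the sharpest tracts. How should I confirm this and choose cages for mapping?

Your donors are the very flies that founded each cage, so the divergence you measured is divergence the model can use. Source Fst becomes a poor guide when unsampled ancestors are represented by substitutes that may be about equally related to both sides. You have no substitutes, and your cages also share their age, starting proportions and panel size. Go ahead and expect better resolution at higher Fst.

1. Confirm the divergence ranking from the founder genotypes, applying the same filters to every pair. Use the Weir–Cockerham estimator with the number of flies actually called at each site. Add up the numerators, add up the denominators, and divide the totals.

2. Obtain expected accuracy from the fitted probabilities. If X is the probability of one ancestry on a haplotype at each of G positions, E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. For a diploid fly, set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

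3. Average over the flies in each cage and plot the result against founder Fst. Look for a rising trend, which may flatten as accuracy approaches one.

4. Inspect any cage that falls well below its neighbours. Check coverage and phasing, and see whether drift or selection has left very little of one ancestry.

5. Test the absolute accuracy, because the formula assumes a correct model. Simulate thirty generations of recombination among the founder haplotypes, analyse the simulated descendants with your usual settings, and compare the calls with the known tracts.

6. Take forward the most divergent cages that pass these checks, provided that both ancestries remain well represented in the regions you want to map.

A separate score for how well the panels distinguish the sources would add little, since each panel already is one of the sources.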